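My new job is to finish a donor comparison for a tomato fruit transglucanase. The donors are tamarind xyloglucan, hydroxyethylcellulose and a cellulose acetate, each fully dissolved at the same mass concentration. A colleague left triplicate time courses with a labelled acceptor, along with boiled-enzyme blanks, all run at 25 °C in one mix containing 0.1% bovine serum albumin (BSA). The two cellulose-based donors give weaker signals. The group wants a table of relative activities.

I should keep the existing mix and compare the rates directly.

Weak activity on something called cellulose would make me hesitate if the donor were filter paper or cotton. With those solids, 0.1% BSA can leave activity selectively low, probably because enzyme lodges on fibres and reaches few chains. I would then titrate BSA into the percent range on every donor and measure how much enzyme the solid held back.

Here, though, all three donors are dissolved. The cellulose derivatives offer no fibres for enzyme to lodge on, so there is no reason to add 3% BSA or run an elution experiment. I can work with the data I have.

1. I'll subtract the matching boiled-enzyme blank from each reading, donor by donor, since background from leftover acceptor may differ between polymers.

2. I'll plot corrected product against time and fit a slope to the early, linear portion of each replicate. Late points that bend away will stay out of the fit.

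3. I'll express each slope per amount of enzyme, then calculate the mean and standard deviation for each donor.

4. I'll calculate relative activity as 100 times the donor's mean rate divided by the mean xyloglucan rate, carrying through the uncertainty in both. Anything indistinguishable from its blank will be listed as below detection.

5. I'll put the donor and acceptor concentrations, pH, temperature and BSA concentration in the legend, together with the derivatives' degrees of substitution.

If the derivatives remain slower after blank correction, I'll report them as poorer donors under these conditions. A single donor concentration doesn't give specificity constants, and modified chains in solution don't tell me what happens to cellulose in a fruit wall. Neither limit prevents me from making the table today.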